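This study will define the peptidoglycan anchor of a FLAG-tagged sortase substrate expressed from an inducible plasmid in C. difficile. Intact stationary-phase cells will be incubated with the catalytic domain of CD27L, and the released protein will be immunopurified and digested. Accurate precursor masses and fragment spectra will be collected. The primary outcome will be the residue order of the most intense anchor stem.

Searches will include stems with and without L-Ala, because this preparation yields stems beginning at D-Glu despite the enzyme's amidase annotation. The expected main form ends in Ala and adds 372.164 Da to the sorting-motif threonine. An untrimmed tripeptide adds the same mass, so only concordant fragments that the protein's residues cannot explain will determine order.

Glu will be placed first when Glu loss (129.043 Da) with Ala retained accompanies an 89.05 Da loss. L-Ala will be placed first only when losses of 71.037 or 200.080 Da appear instead. Otherwise, only composition will be reported.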